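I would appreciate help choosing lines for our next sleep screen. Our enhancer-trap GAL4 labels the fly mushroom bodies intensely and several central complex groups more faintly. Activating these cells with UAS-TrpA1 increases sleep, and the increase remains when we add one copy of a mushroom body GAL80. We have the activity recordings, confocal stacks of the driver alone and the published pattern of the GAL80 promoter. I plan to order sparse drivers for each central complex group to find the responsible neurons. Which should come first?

Before ordering anything, image a UAS-GFP reporter with your driver and that same single GAL80 copy, beside siblings without GAL80. Your shortlist assumes that the mushroom bodies were excluded, yet they are your most strongly driven cells. GAL80 has to bind GAL4, and a promoter that gives convincing labelling through GAL4 amplification may supply too little GAL80 to repress them. The sleep effect could still come from those cells.

Keep the genotype and temperature as close to the behavioural conditions as possible. Identify Kenyon cells with an independent nuclear marker, and score each lobe as well as the cell bodies, since surviving fibres are often easier to spot.

If the mushroom bodies are dark, order drivers for the groups that remain green, starting with the most consistently labelled. If any lobe retains GFP, add a second GAL80 copy or another GAL80 covering those cells, reimage, and repeat the sleep assay. An effect that then disappears points to the newly repressed cells. If you cannot remove the residual expression, include drivers for those Kenyon cells in the screen.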